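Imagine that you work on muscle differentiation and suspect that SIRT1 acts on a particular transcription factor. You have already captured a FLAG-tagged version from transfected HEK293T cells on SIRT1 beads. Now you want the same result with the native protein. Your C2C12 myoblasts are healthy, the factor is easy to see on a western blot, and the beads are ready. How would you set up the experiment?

Treat the living myoblasts with 10 mM nicotinamide for 24 hours before you lyse them, and give matched dishes vehicle. Why start there? An enzyme often lets go of its product, and in untreated cells your factor may be mostly product already. Your antibody sees the protein whether or not it is acylated. An inhibitor in the lysis buffer only protects whatever modification remains. Even your FLAG result offers little reassurance, since overexpression may have swamped the cells' deacylases.

Next, offer about 500 µg of each lysate to 30 µg of bait, with tag-only beads in parallel. Leave out NAD⁺, rotate overnight at 4°C and wash five times. Read each bound lane against its own input, as the treatment can alter expression.

You are looking for stronger capture after treatment. The evidence behind that expectation is narrow and qualitative, so immunoprecipitate your factor, probe for several acyl groups and watch cell health as you tune the dose. And remember that only a direct deacylation assay establishes what SIRT1 removes.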